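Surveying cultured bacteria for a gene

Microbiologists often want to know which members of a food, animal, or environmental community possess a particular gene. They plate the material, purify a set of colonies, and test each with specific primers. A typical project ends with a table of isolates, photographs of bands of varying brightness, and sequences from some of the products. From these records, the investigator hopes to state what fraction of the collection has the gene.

Carriage is a quantitative claim, because a carrier holds roughly one or more copies per genome. Endpoint PCR also detects template a thousand to millions of times rarer. Sequencing the product establishes only its identity, and even five single-colony passages may leave the signal detectable.

The appropriate test is replicate qPCR of the target and a single-copy chromosomal gene, using equal DNA inputs from early purified cultures. A verified carrier, a noncarrier, an extraction blank, and melting curves serve as controls. Each assay's slope of Cq against log10 template gives E = 10^(−1/slope). Relative abundance is then R = E_target^ΔCq_target / E_reference^ΔCq_reference, with each isolate's Cq subtracted from the carrier's.

Stable carriers cluster near 1, subject to plasmid copy number, and remain there over about five passages. Values near 0.001 or below are reported as traces and excluded from the carrier count. Intermediate cultures require testing colony by colony.

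Evidence for these boundaries is narrow. Representative and uncertain isolates should therefore have their assemblies and raw genome reads examined for the gene, with recognizable flanks and depth comparable to or exceeding the chromosome's.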